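Filters that allow no exceptions tend to remove unusual truths along with the noise.

In maize, a search for a fertility-restoring mutation can fail if every fertile descendant must carry it. An occasional plant has acquired a different restoring mutation, and that single exception disqualifies the correct gene unless someone investigates it.

In bacterial genomics, the program SKA2 treats short sequences seen fewer than five times as errors. With modest sequencing depth, many real sequences miss that mark, and isolates look too alike. Both rules demand something that a correct candidate cannot always supply.

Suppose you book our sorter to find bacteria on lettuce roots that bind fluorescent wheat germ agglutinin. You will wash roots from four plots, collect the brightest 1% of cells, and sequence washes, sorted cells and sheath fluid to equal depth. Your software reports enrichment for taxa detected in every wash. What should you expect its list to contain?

Expect candidates that were already reasonably common. "Detected" sets a count threshold, as in SKA2, while "every" lets one absence disqualify, as in maize. Yet your gate could concentrate a previously invisible binder up to a hundredfold. Such binders turn up in lectin sorts of human samples, so we suspect your list will be too short, though roots need their own check.

Lowering a threshold won't help with a zero, and substituting a small number would dictate the score. Ask us instead for an unscored table of taxa missing from the washes but recurring in sorted cells across plots. Downgrade those at similar levels in sheath fluid, but reject none for sounding like a skin or tap-water organism, which may still bind. Test pure cultures alongside your high scorers, looking for staining that a competing sugar blocks.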